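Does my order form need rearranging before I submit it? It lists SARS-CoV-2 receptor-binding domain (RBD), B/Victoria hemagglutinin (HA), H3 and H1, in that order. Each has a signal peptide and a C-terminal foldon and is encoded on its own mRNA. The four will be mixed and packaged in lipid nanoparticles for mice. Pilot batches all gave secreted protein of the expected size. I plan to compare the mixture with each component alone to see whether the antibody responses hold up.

You can submit it as it stands. Order matters when antigens are translated as one fusion protein. In such a chain, a domain ahead of B HA can depress titers against B and sometimes the next HA, despite foldons and long linkers. There you would lead with B and attach extras at the C-terminus.

Your antigens each have their own mRNA. B HA therefore already follows its own signal peptide, with no other antigen attached in front. Sharing a nanoparticle does not join the proteins, and the order on the form has no biological meaning.

Go ahead with your comparison. Give each single-component group the same dose of that mRNA as the mixture contains, and use the same injection and bleeding schedule. Measure hemagglutination inhibition against all three influenza strains, along with RBD-binding IgG. For each strain, subtract the single-component group's mean log2 titer from the mixture's to get d. Report 2^d, the geometric mean titer ratio, with its confidence interval.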